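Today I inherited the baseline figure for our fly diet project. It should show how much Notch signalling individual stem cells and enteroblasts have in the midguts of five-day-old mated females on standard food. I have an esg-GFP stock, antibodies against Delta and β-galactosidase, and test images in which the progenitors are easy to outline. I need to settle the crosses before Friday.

My choice of reporter matters most. The familiar Su(H)GBE-lacZ would make stem cells look inactive, because their modest Notch signalling lies below its reach. I will cross in E(spl)mβ-lacZ, which picks up that low level along with the far stronger enteroblast response.

I will split GFP-positive progenitors by Delta staining, then plot each cell's mean β-galactosidase intensity minus the median from equivalent cells without the reporter. I also need a cross for adult-only Notch RNAi. Only if that abolishes the dim stem cell staining will I label it Notch activity.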